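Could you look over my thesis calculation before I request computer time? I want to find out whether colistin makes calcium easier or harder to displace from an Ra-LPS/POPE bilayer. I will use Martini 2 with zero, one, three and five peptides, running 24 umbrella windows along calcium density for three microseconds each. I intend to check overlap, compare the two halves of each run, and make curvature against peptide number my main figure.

Expect that figure to show roughly a doubling of stiffness, with more at higher loading, but don't take it as evidence of more firmly held calcium. Pulling calcium from this Martini 2 membrane freezes the surrounding ions, core sugars and water, even without peptide. Colistin brings the onset to milder depletion, so you may be comparing a frozen patch with a mobile one at the same density. Neither of your checks tests that. Here is what I would do.

First, include an unbiased run without peptide as your mobility reference.

Second, define the coordinate as ξ = N/(πr²), counting calcium with a smooth switch inside a cylinder through the membrane, with r = 1.2 nm.

Third, and most important, compute RMSF = √⟨|x − ⟨x⟩|²⟩ for the lipid A phosphates in all 96 windows. Plot the mean against ξ for each loading, and mark where it falls below the reference.

Fourth, fit F = k(ξ − ξ₀)² + c around each minimum, where k is stiffness and ξ₀ is preferred density. For every fitted or low-RMSF window, map headgroup water density over the last microsecond. Sharp spots reveal frozen beads.

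Fifth, compare k normally within Martini 2 only if the fitted windows keep reference mobility at all four loadings. Otherwise, call the comparison confounded. Try a fitting range that is mobile throughout, bearing in mind that you may not find one or may get the same answer.

Finally, run CHARMM36 with zero and one colistin. It is expensive, and you should expect no freezing and a softening of around 15%. Freezing is the likely source of the Martini stiffening, but the models differ in resolution and parameters, so disagreement won't tell you which is right.

Put the atomistic pair in your computing request, and make the mobility plot part of your main figure.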